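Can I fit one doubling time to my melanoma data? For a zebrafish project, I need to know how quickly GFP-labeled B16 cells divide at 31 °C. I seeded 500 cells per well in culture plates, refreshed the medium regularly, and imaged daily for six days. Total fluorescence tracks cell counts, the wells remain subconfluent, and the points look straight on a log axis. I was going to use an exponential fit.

Yes, use the exponential fit. A single rate becomes misleading when cells are grafted into larval yolk, where they may stall, dwindle, or grow and then be lost, apparently to host immunity. Your cells are in culture wells with no host, and your daily readings show steady growth.

Regress ln(background-subtracted fluorescence) on time for each well, calculate doubling time as ln(2)/slope, and summarize across independent experiments. Label it as the value in culture at 31 °C. Behavior in fish varies among labs, so measure that separately if you move on to grafts.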